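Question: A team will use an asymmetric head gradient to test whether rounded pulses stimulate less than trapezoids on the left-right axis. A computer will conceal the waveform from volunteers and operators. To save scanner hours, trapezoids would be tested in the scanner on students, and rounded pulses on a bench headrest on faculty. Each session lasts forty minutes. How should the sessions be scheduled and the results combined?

Model answer: Expectation could influence reported sensation, but the waveform is concealed from everyone involved.

The weakness is that treatment changes together with apparatus and population. If these shift the outcome themselves, their effect is credited to the treatment, and more replicates cannot separate them.

Rounded pulses would be tested on older people whose heads probably lie farther out. Both circumstances raise thresholds, so rounding could appear beneficial while doing nothing.

The face-stimulating left-right axis is particularly vulnerable. Its threshold can be much lower in the scanner than on the bench, even where other axes roughly agree, and it increases steeply with age and footward shift, perhaps 20 mT/m per centimeter.

Schedule both waveforms within one scanner visit, in random order, for 20–30 people spanning the intended ages. Use the real RF coil at deepest insertion and confirm glabella position on localizers. Add runs 2 and 4 cm footward, and include waveform, age and offset in the logistic fit. Pool bench data only after comparing them at matched age and position.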